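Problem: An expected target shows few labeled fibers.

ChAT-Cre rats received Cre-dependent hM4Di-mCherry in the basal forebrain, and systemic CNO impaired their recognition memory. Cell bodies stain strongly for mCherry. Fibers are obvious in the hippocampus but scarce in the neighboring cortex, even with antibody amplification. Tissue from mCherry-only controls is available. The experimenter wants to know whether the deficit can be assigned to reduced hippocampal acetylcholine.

Possible cause: The cortex may receive few transduced axons, or those axons may contain too little receptor to see. Staining a fusion protein cannot distinguish these cases, even with amplification. Since systemic CNO reaches the cell bodies, it can reduce output from invisible axons too. Reading the stain as a projection map thus risks overstating specificity.

Remedy: The first three steps matter most.

1. Trace the projections with unfused mCherry. Use the controls if they are comparable in serotype, promoter, titer, volume, coordinates and expression time. Otherwise, co-express a cell-filling reporter of another color with the receptor, which also permits comparison within each rat.

2. Verify that both constructs label similar cell bodies. Look especially for spread into adjacent cholinergic groups that supply the cortex.

3. Stain matched hippocampal and cortical sections together and image them at identical settings. Regard any extra territory revealed by the free reporter as potentially affected, although anatomy alone cannot prove inhibition. If both maps favor the hippocampus, preferential targeting is a fair claim.

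4. To link the deficit to hippocampus-projecting cells, inject a retrograde Cre-dependent Flp vector into the hippocampus and a Flp-dependent hM4Di vector into the basal forebrain. Repeat the memory test, bearing in mind that collaterals of these cells are still exposed.

5. Measure cortical acetylcholine release with and without CNO before describing the cortex as spared.

Interim wording: Write, "Receptor staining was dense in hippocampal axons and sparse in cortex. The fusion may underreport projections, so inhibition at cell bodies may also have reduced cortical output."

Limits: Evidence for this mismatch is qualitative and comes from other neurons, so no correction factor exists and step 3 is your own test. Trafficking is the likely explanation, but expression level and injection differences may contribute. If ligand is instead infused at terminals, receptor distribution is the relevant measurement.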